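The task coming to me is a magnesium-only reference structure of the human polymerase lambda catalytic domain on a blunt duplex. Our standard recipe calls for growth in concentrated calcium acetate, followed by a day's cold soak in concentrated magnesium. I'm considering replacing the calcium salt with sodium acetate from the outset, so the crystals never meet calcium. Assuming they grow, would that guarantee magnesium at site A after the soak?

No, it wouldn't. Even with calcium-free growth, site A can be empty or contain sodium, and I'd be supplying plenty of sodium.

The change is still worth trying. Our standard recipe can leave A mainly calcium while B is entirely magnesium and product is abundant, so the structure could look finished and have the wrong ion. Only occupancy refinement in one crystal form supports that, and I wouldn't bank on any given proportion. If I have to fall back on calcium-grown crystals, I'll try washing them repeatedly and test A by itself against magnesium, sodium and mixed calcium/magnesium models.

For crystals that have never seen calcium, I can drop the mixture and assign the site in the usual way from density and geometry. Sodium and magnesium scatter almost identically, so I'll keep the distance restraints slack. No metal density means a vacant site, and contacts around 2.4 Å point to sodium. I'll set up the new drops and accept a crystal as our reference only if magnesium fits cleanly at around 2.1 Å.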